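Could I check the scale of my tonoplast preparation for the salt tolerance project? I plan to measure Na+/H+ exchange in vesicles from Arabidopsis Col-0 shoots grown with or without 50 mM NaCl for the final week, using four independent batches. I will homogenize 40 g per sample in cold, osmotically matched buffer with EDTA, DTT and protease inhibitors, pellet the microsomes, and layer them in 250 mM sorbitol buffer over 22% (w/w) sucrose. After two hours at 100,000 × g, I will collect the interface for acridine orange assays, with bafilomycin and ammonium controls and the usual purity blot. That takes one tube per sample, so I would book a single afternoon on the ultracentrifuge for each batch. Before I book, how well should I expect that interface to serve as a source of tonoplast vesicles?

Tonoplast is among the lightest membranes in a shoot homogenate, and your cushion makes good use of that. Sucrose at 22% has a density of about 1.09 grams per millilitre, so light vacuolar vesicles should collect on top while most plasma membrane, mitochondria and thylakoids pass through. You will lose some denser tonoplast and retain some Golgi and ER, but a transport assay needs enrichment and sealed vesicles more than complete recovery. Your blot will show the enrichment, and a bafilomycin-sensitive quench that ammonium reverses will show that the vesicles pump protons and hold a gradient.

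The thing I would think hardest about is whether the salt-grown shoots will give you a comparable fraction. Their sap will be more concentrated and contain more sodium, but you are homogenizing in osmotically matched buffer, then pelleting and resuspending both samples in the same sorbitol medium. That should remove most of the carried-over salt. Changes in lipid or protein content could shift vesicle density somewhat, though a week at 50 mM is a moderate treatment, and I see no strong reason to expect it to send the tonoplast through the cushion. A large shift would also show up on the blot you already plan.

Salt-grown plants may be smaller, but you are loading by equal fresh weight, and exchange is measured on the recovered vesicles, so a modest difference in yield is harmless. As for capacity, 40 g of shoots should give microsomal protein in the tens of milligrams, a reasonable load for one large swinging-bucket tube. Two hours at that force should be enough for a single step, and each treated sample can spin alongside its own control.

I would expect the interface to be a good working source of tonoplast-enriched vesicles, with enough for replicate acridine orange assays and the blot. I am fairly confident of that, though less so of the exact yield. Go ahead with one tube per sample and book one afternoon for each batch.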